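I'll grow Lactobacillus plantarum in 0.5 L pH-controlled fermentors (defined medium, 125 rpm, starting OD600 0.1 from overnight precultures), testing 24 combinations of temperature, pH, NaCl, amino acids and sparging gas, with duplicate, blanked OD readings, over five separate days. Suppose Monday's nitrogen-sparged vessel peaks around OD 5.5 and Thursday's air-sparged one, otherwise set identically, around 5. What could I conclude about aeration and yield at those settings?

I could conclude that both conditions support similar growth, but not that aeration lowers yield. The gap is only about 10%, with one vessel per condition, and gas is confounded with day. Differences in preculture, medium batch, pH calibration or evaporation could plausibly shift peak OD that much. Duplicate, blanked readings check the measurement but say nothing about variation between runs. The other combinations may reveal an overall gas effect, though they cannot directly settle it at these settings. I'll include an identical reference vessel each day and run air and nitrogen side by side from a shared preculture on at least three days, then compare the paired differences.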